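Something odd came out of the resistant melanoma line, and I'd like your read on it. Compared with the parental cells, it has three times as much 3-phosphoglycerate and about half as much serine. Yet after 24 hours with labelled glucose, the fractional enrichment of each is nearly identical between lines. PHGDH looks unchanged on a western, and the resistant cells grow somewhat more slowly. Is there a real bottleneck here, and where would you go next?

Possibly, but these data don't establish one. By 24 hours labelling has probably plateaued, so it reports where serine comes from rather than how fast it is made. Matching enrichment suggests a similar balance of synthesis and uptake, whereas a synthesis block alone should lower serine labelling.

I'd consider these explanations, in order:

1. The pools have shifted independently. Slower growth or restricted lower glycolysis can raise 3-phosphoglycerate, while greater consumption lowers serine. Check phosphoenolpyruvate, lactate output and labelling of glycine, glutathione and purines.
2. Synthesis and uptake have both fallen. Measure serine uptake from the medium, normalised to cell number over time.
3. Synthesis is restricted despite normal PHGDH abundance. The enzyme needs NAD+, so test whether 1 mM pyruvate restores serine labelling rates, and blot PSAT1 and PSPH. Accumulating phosphoserine would point to PSPH.

Start with a uniformly labelled glucose time course at 5, 15, 30, 60 and 240 minutes, in triplicate with dialysed serum. Quantify pools and calculate M+3 serine formation relative to precursor labelling, including serine exported to the medium. Match confluence and drug exposure, and check whether your 3-phosphoglycerate peak includes 2-phosphoglycerate.

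Alongside, grow both lines without serine and glycine. Slower synthesis plus a disproportionate growth defect, rescued by serine, would make a convincing bottleneck. If both cope equally, look at lower glycolysis.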